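A triple FLAG tag adds about 22 residues to a small secreted fungal protein. One such protein tolerates this, while an interchangeable relative is inactivated, for unknown reasons. The inactive fusion still reaches its proper compartment, so its location gives no warning.

Tau, fused to a labelling enzyme for receptor searches, binds cells when the enzyme is at its C-terminus. At the N-terminus, the enzyme can abolish binding, probably by covering a binding region. Both examples show how poorly one fusion predicts another.

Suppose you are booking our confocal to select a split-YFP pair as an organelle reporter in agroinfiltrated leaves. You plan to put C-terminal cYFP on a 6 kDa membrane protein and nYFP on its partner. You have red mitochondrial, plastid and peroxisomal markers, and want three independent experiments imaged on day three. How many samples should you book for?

The obvious count, nine, assumes that one design represents them all. Yet a tag heavier than its carrier can get in the way of native contacts. Your protein is small, like the fungal ones, and may need a free end, as Tau seems to. Here location itself is at risk, so nine consistent samples could pass off a two-organelle interaction as specific to one.

Reciprocal pairings can both be fluorescent and still mark different compartments. Book for eighteen samples: two fragment assignments, three markers and three experiments. Add negative and single-fluorophore controls, and score each pairing separately in about ten regions. Reserve further sessions for tagging the small protein's other terminus and for titrating from a total OD600 of 0.3, since either can change the pattern.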